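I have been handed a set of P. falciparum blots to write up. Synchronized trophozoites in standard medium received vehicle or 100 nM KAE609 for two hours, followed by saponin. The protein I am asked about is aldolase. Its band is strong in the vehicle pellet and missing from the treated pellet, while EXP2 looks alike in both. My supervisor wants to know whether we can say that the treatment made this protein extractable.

I should compare aldolase/EXP2 in the treated pellet with the same ratio in vehicle, and take the loss at face value. Do I need 1 µM? I would if I were using aldolase to vouch for another protein, since a slower-escaping cytosolic enzyme can linger at 100 nM and seem organellar. But aldolase itself is my subject, and I have observed its departure directly. EXP2 shows that the pellet was recovered, and the vehicle lane shows that release required the drug. I will answer yes and write up the existing blots.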